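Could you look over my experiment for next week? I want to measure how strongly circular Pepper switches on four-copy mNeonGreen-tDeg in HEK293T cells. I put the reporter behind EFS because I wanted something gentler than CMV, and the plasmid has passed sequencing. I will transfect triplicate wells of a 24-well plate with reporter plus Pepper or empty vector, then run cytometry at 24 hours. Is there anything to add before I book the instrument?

The EFS promoter is what catches my eye. Although gentler than CMV, it can apparently outrun degradation in transfected HEK293T cells. Expect your empty-vector wells to glow and Pepper to add only about twofold.

Before booking, clone UbC and miniCMV versions. Both should be nearly dark alone. UbC is my first choice at roughly tenfold activation, while miniCMV makes less reporter and gives nearer sixfold. Those figures have limited support, so run all three with and without Pepper at 24 hours, keeping aptamer expression comparable. You can try less EFS DNA too, but do not count on it.

For each pair, divide the Pepper mean by the empty-vector mean. Record any autofluorescence subtraction, since it increases the answer. Keep the best ratio that also has a nearly dark control and usable brightness.

Include untagged reporters with matching promoters. The degron should lower fluorescence about tenfold, and MG132 should bring some back. If background persists, compare reporter transcripts by qRT-PCR and step down in promoter strength.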